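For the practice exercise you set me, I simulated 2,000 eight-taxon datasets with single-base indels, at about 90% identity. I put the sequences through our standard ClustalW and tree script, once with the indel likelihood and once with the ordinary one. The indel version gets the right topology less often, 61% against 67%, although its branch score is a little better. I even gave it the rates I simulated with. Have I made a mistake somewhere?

Probably not. My best bet is the ClustalW step, which can reverse the indel model's topological advantage even at 90% identity. Your rates describe the true indels, but the likelihood sees ClustalW's reconstruction. It tends to merge nearby gaps and squeeze unrelated bases into one column, with placement influenced by its rough guide tree. The indel model assumes each column is homologous, with at most one insertion, so it infers false histories, while the ordinary one treats gaps as missing data. Branch scores can still improve because gap counts carry information about lengths. With 2,000 datasets, six points is too much to dismiss as noise.

I'd check these in order:

1. Run both likelihoods on the simulator's true alignments. If the indel version now matches or beats the ordinary one, alignment error is responsible.
2. If so, see whether its wrong trees disproportionately match the guide trees. Realigning with the true tree as the guide helps separate that bias from gap misplacement.
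3. If it still loses on true alignments, check the rate units and whether both programs define indels the same way. Then score the true tree with optimised branch lengths. If it beats the returned tree, the search is getting stuck.

With this ClustalW script, default to gaps as missing for topology, and consider the indel version when relative branch lengths matter more.

For alignment error, try PRANK on about 200 datasets, or BAli-Phy on a handful to estimate alignment and tree together. Neither is certain to restore the advantage, so check against your true trees. Keep your current results, since the comparison with true alignments may be the most instructive part of the exercise.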